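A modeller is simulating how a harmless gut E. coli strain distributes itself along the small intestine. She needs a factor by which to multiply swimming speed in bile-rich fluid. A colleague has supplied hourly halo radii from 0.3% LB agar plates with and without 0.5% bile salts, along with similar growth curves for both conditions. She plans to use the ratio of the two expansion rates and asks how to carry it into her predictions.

Start from what produces a halo. Write its expansion rate as u = F(s, g, c, R), where s is swimming speed, g is growth rate, c describes chemotaxis and R is gel resistance. The simulation needs s(bile)/s(control), whereas the plates supply u(bile)/u(control).

Similar growth accounts for g, but equal agar content does not fix R. Bile salts can soften 0.3% agar even at 0.1%, which should raise u at unchanged s. The model could thus inherit a false acceleration or miss a slowdown. Support for softening is qualitative, and no correction factor exists. Sinking identical beads into sterile gels can reveal whether this preparation does it.

One can hold R constant by growing cells with and without bile, washing gently and promptly measuring spread on identical bile-free plates. However, s may then relax to its untreated value, so a null result cannot justify a multiplier of one.

It follows that the measurement must retain bile and eliminate the gel. Film cells grown and kept in each broth, calculate s as path length divided by time, and use the ratio of mean speeds among swimmers. Enter the motile fraction separately.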